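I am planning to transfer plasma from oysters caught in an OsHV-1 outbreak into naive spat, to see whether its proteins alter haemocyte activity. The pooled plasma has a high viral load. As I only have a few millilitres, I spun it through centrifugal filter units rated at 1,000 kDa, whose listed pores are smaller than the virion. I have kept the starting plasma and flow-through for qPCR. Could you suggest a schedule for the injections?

What catches my eye is that a heavily infected sample is going straight into susceptible animals with only a nominal rating as assurance. Spin filters have a spread of pore sizes, just as hollow fibres do. Even 750 kDa fibres can pass about a twentieth of this virus, which can be enough to leave mortality practically unchanged.

Schedule a clearance check first. Spin separate aliquots through tighter units, starting at 500 kDa or the nearest smaller rating, and bring each fraction back to its starting volume with virus-free seawater. From qPCR, calculate genomes per spat as concentration times injection volume.

Next, inject groups with each flow-through, untreated plasma or seawater, and follow survival. Provided that untreated plasma kills, choose the most open unit whose flow-through causes no excess deaths. This should preserve the most protein. If all remain infectious, refilter or go tighter.

Begin the transfer experiment only with a batch that passes. The sparse hollow-fibre evidence cannot guarantee any spin unit, and survival can conceal infection, so test your recipients by qPCR as well.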